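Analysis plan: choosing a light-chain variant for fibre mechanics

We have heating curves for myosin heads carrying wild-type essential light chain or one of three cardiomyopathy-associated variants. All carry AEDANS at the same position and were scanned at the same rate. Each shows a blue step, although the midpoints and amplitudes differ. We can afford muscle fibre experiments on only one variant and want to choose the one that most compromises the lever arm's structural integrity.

Before ranking variants, we will record unheated spectra of each labelled chain, free and bound, with 365 nm excitation, and heat each free chain alone. Free chains can be the bluer emitters, so scoring these steps as burial in aggregates could conceal an attachment defect.

Where the free chain has higher I450/I535 and no transition itself, we will provisionally assign the step to release accompanying regulatory-domain melting. Among those variants, we will choose the one whose midpoint falls furthest below wild type. Variants with matching free and bound spectra will need further investigation before ranking.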